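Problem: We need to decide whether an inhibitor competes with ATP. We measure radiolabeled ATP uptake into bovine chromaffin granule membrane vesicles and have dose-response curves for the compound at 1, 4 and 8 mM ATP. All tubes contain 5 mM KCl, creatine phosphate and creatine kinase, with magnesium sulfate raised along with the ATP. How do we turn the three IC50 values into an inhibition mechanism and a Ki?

Retune chloride at each ATP concentration before fitting a mechanism. Uptake rises and then falls with chloride, and the peak moves upward as ATP increases. Your 5 mM suits 1 mM ATP, but at 4 to 8 mM ATP the peak is probably near 10 to 20 mM. The three curves therefore describe differently activated transporters, so an IC50 shift need not mean competition with ATP.

1. Replace magnesium sulfate with magnesium acetate. Sulfate and phosphate each halve uptake at about 3 mM, so you have been adding a second inhibitor along with the ATP.
2. Keep the creatine kinase system. Pyruvate kinase is unsuitable because phosphoenolpyruvate halves uptake at about 20 µM.
3. At each ATP level, test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM total chloride, counting any supplied by the compound. Balance salts with acetate or gluconate.
4. Subtract matched bafilomycin blanks, since about 40% of the signal can be independent of the pump.
5. Locate the peaks and fit optimal chloride = a + b × [ATP], using the line only within your measured range.
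6. Measure potential with oxonol V, with and without the compound. Expect most of the signal to survive chloride levels that abolish uptake. Ammonium or nigericin will not reverse that collapse, so lower the chloride.
7. Confirm that substantial uptake remains in chloride-free potassium acetate with nigericin, as chloride regulates transport without being essential.
8. Repeat each dose-response curve at its own optimum and at a chloride level on either side.

If potency changes with chloride at fixed ATP, a simple competitive Ki is inadequate. Report apparent values with both concentrations. Record magnesium too, because the cause of the moving optimum is unknown and free magnesium has not been excluded.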